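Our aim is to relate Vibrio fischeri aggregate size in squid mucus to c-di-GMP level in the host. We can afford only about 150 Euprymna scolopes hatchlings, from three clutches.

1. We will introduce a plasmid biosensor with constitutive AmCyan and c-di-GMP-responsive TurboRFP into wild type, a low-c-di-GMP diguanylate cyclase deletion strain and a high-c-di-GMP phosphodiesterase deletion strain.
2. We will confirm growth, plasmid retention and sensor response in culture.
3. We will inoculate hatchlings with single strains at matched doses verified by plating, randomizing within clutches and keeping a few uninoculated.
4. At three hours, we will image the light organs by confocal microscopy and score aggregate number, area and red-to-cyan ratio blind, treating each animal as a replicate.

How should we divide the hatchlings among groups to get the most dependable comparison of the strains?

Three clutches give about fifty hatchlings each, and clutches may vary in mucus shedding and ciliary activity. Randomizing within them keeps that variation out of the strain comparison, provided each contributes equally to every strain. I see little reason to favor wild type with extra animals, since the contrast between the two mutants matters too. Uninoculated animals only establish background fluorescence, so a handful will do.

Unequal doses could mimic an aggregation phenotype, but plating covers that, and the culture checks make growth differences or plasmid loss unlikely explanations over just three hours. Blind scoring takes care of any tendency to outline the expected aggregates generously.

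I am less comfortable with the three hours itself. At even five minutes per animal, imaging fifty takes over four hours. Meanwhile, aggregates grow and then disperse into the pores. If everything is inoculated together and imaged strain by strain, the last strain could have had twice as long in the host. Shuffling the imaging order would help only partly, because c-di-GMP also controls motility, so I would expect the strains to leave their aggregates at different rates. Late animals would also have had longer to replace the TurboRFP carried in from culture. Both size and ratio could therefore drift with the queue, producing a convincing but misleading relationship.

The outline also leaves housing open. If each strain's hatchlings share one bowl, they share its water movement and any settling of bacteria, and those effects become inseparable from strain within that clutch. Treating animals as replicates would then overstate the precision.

Staggered inoculations in individual vials would settle both problems. What else differs systematically among the strains? Reporter output does, because more c-di-GMP means more TurboRFP to make. If heavy expression interferes with gathering in mucus, the high strain would suffer most, and both its size and its ratio would come from abnormal aggregates. None of the culture checks tests that behavior, and normal aggregates in wild type would not vouch for a mutant making more reporter.

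Each strain therefore needs a reference carrying only a plain constitutive label such as GFP. I would allocate thirty animals per strain to that version and eighteen to the sensor, leaving six uninoculated, with every group drawn equally from the three clutches. The larger GFP groups would provide the comparison of aggregate number and area, with clutch as a block. I would relate those sizes to sensor readings only for strains whose two versions form similar aggregates. If the high strain's versions differ, its GFP measurements stand, but its c-di-GMP level in the host remains undetermined.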